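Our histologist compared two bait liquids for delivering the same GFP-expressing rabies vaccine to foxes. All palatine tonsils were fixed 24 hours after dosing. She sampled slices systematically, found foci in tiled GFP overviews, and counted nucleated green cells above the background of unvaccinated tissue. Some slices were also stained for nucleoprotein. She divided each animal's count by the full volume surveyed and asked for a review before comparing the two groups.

Her counting is suitable for this comparison. GFP becomes a misleading marker in fox tonsils from about the second day, when nucleoprotein builds up and some strongly stained cells show no reporter fluorescence. A series extending into those days needs infection defined by nucleoprotein. Every one of her samples was fixed on day 1, when the two signals coincide, so that source of undercounting does not apply and there is no reason to redo the counts.

She can go ahead with green cells per surveyed volume. Her denominator properly includes tissue without foci, and her unvaccinated control provides a sensible threshold. The same imaging settings should apply to both bait groups, and the surface epithelium should be equally well preserved, since that is where the scattered foci lie. The slices already stained for nucleoprotein can illustrate that the green cells contain viral antigen.

She should plot one density per fox, compare groups with the animal as the replicate, and describe the outcome as tonsil infection at 24 hours.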